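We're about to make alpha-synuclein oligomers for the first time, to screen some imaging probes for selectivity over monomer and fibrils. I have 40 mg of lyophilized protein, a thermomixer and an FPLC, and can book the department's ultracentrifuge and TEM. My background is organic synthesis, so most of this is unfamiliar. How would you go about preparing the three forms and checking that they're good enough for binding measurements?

I'd make all three from one batch, allocating about 25 mg to oligomers, 10 mg to fibrils and 5 mg to monomer. Oligomers will limit you, since yields are only a few percent. Start the fibrils first.

- For monomer, dissolve in PBS, filter at 0.22 µm and run on a Superdex 75 or 200 size exclusion column. The disordered 14.5 kDa protein elutes like one of 50 to 60 kDa. Keep it cold and use it that day.

- For fibrils, shake purified monomer at 5 mg/mL, 37 °C and 1,000 rpm for seven days. Pellet at 100,000 g for 30 minutes, wash twice and resuspend. Store at room temperature and sonicate briefly before use.

- For oligomers, dialyze into water, lyophilize and redissolve in PBS at 12 mg/mL. Filter, then incubate at 37 °C for 20 to 24 hours without shaking. Ultracentrifuge for an hour to remove fibrils, then remove monomer by repeated washing on a 100 kDa spin filter. Size exclusion gives cleaner but more dilute material. Keep at room temperature and use within two days, recycling the recovered monomer if you need more.

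By negative-stain TEM, expect rounded oligomers roughly 10 to 20 nm across, long fibrils about 10 nm wide, and essentially nothing for monomer. Check the oligomers by analytical size exclusion, aiming for under 10% monomer. Thioflavin T should fluoresce strongly with fibrils, weakly with oligomers and at background with monomer. Spin again if the oligomer grids show any fibrils, because traces can masquerade as oligomer binding.

Express concentrations as monomer equivalents, using absorbance at 280 nm (5,960 M⁻¹ cm⁻¹) after dissociating aliquots in 6 M guanidinium chloride. Start screening around 1 µM protein, include probe-only blanks, and confirm hits on a second preparation.

Handle aggregates as potentially seeding material by sonicating in closed tubes and cleaning with 1% SDS. Book the TEM for the day the oligomers finish, so you can check and screen them fresh.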